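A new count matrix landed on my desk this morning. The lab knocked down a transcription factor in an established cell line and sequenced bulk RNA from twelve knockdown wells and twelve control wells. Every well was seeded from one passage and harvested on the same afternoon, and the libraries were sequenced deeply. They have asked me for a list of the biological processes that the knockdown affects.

One passage and one harvest mean that these wells may hardly differ biologically. Twelve per group would normally send me straight to gene-set enrichment analysis (GSEA) with phenotype permutation, but I need to see the dispersion first.

A gene's variance is μ + αμ², where μ is its mean count and α its dispersion. GSEA ranks by signal-to-noise ratio, SNR = (μ1 − μ2)/(σ1 + σ2). With α = 0.001, a doubling works out to roughly 3 at 100 reads and 10 at 10,000, whereas α = 0.1 gives about 1 for both. Tight replicates therefore let a few abundant genes carry a set. Mixed labels wipe out those huge scores, making an ordinary set look exceptional against the null.

Here is my order of work.

1. I'll estimate gene dispersions from the raw counts with edgeR. At 0.01 or below I expect trouble, but cell lines vary, so I won't assume it.
2. I'll calculate SNR after median-of-ratios normalization, sort by mean count, and make boxplots of successive 1,000-gene bins. This plot decides any intermediate case. Widening limited to the first few tens of reads is normal, while continued widening signals bias.
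3. If there is bias, I'll rank every expressed gene by signed SNR and run preranked GSEA with gene-set permutation. I must select the classic, unweighted statistic, since using ranks alone is what restrains the extreme genes.
4. If the spread is flat and most dispersions top 0.1, I'll keep phenotype permutation.
5. I'll inspect each hit's leading edge for reliance on a few high-count genes, and run size-matched random sets. Hardly any should pass a false discovery rate of 0.05.

Random sets won't expose the inflation that correlated genes cause under gene-set permutation, and neither route is known to be safer overall. I'll test the main findings with camera, which accounts for correlation, before sending the list.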